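**Why might a working molecule give no response?**

Cultured locust neurons take up several common calcium dyes, then quickly pump them out or pack them into internal compartments. The dye no longer samples the cytosol, so healthy neurons can seem unresponsive.

Macrophages rich in the channel CALHM6 release no detectable ATP through it when calcium is withdrawn, although that treatment opens its relative. It probably reaches the surface only after the cells are activated. Both cases warn that a molecule's absence from its site of action can pass for inactivity.

**Apply the idea**

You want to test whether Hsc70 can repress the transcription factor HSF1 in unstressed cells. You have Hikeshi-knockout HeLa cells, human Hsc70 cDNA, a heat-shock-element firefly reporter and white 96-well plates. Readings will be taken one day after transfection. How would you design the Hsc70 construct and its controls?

| Molecule | Needed in | Obstacle |
|---|---|---|
| Dye | Cytosol | Removal or trapping |
| CALHM6 | Surface membrane | Probably awaits activation |
| Hsc70 | Nucleus, with HSF1 | Its carrier, Hikeshi, is missing |

The mechanisms differ, but the pattern predicts that ordinary Hsc70 will look like a poor repressor. It cannot predict a further fact: overexpressing it in these cells increases the signal. Firefly luciferase is a cytoplasmic Hsc70 client and may be stabilised, so you must control for the enzyme as well as arrange delivery.

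**What to do**

- Fuse Hsc70 to GFP and a classical nuclear localisation signal, since quantity cannot substitute for import.
- Titrate and image it alongside untargeted and export-tagged versions.
- Divide each reading by that of constitutive firefly luciferase, using the same variant and chaperone dose in parallel wells.
- Conclude repression when HSPA1A, DNAJB1 and HSPH1 transcripts fall with the light.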